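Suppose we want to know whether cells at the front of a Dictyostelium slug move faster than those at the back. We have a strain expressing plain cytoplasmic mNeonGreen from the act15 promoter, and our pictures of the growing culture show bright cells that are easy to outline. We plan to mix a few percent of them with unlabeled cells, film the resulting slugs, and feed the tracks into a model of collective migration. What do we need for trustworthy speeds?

In Dictyostelium, mNeonGreen with its own C-terminus free can shine during growth and then lose most of its fluorescence by the slug stage. Our unfused marker has exactly that exposed end. Now think about what mixing would conceal. We expect scattered bright cells, and a failing marker also gives scattered bright cells. We could end up fitting our model to a few exceptions.

So make the tracking strain with Achilles, a yellow protein that stays bright in slugs. Excite it at 488 nm and collect through your GFP filter.

Laboratories differ on this loss, so check it before you mix anything. Develop each strain undiluted, with matching vector, promoter and imaging settings, and look at whole slugs. Measure the front and back of about ten per strain, along with growing cells, and subtract background. Divide the median slug intensity by the median growing-cell intensity. If mNeonGreen scores far below Achilles, suspect the marker.

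Once you see labeling throughout the slug, add the unlabeled cells, collect your tracks and compare speeds.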